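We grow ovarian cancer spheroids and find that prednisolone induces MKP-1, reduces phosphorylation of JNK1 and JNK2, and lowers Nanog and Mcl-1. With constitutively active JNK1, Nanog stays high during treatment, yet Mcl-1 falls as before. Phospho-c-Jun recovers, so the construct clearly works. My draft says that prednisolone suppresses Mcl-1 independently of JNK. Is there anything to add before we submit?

Change that sentence to say that JNK1 was insufficient to restore Mcl-1. JNK2 remains inhibited and may be what maintains it, which a shared substrate like c-Jun cannot reveal. Knock down JNK1 and JNK2 individually, verify that each knockdown spares the other, and blot Nanog and Mcl-1 together. Also deplete MKP-1 during treatment, and try two distinct pan-JNK inhibitors without steroid. If Mcl-1 follows JNK2, is protected by MKP-1 depletion and falls with both inhibitors, JNK2 is the probable mediator. Check that by rescuing with active JNK2.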